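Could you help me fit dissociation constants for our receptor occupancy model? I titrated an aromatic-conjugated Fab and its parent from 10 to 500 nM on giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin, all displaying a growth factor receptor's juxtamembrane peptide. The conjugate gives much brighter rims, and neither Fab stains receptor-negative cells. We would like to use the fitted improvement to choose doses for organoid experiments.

Repeat the titration on PEG-coated vesicles before fitting anything. Your conjugate may bind the lipids themselves, especially with that much cholesterol, which would inflate the improvement and misdirect your dosing. Negative cells can miss this because their glycocalyx probably shields the membrane.

First, make peptide-free vesicles containing 0–5 mol% DSPE-PEG2000, holding the other lipids at 2:2:1. Apply each Fab at 500 nM, your highest concentration, and measure equatorial rim intensity over background on 20 or more vesicles per condition. Take the lowest PEG content at which the conjugate falls to the parent's baseline. About 3 mol% is a reasonable guess, although it has little testing behind it.

Next, remake that mixture with intact peptide at one per 250 lipids, with an alanine mutant, and with no peptide. Fit the curves only if signal is confined to intact peptide. Include coated POPC bearing the epitope, since the parent may bind only there.

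Finally, check your doses with a titration on receptor-positive cells. Restoring specificity does not guarantee the same affinity.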